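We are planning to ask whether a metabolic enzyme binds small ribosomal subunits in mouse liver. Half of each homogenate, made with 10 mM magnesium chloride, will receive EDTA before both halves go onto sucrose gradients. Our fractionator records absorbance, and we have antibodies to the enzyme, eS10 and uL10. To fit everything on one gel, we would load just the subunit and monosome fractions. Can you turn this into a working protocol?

Plan on more gels, and add RNA measurements to define the subunit fractions. A ribosomal protein can leave its subunit after EDTA. In HeLa lysate with CHAPS, heparin and 30 mM EDTA, eS10 (RPS10) is undetectable in the 40S peak and runs with smaller complexes. On a column, at least, uL10 (RPLP0) also divides between the 60S and a pool without 28S rRNA. Whether mouse liver behaves this way is not established, so build the test into your experiment.

1. Divide one homogenate, leave half untreated and add 30 mM EDTA to the rest. This dose dissociates ribosomes in lysate containing 10 mM magnesium chloride.
2. Run the gradients together. Confirm that the polysome and 80S peaks have disappeared from the treated trace.
3. Save every fraction from top to bottom. With your single gel, a displaced protein would simply seem to vanish.
4. Extract RNA from part of each fraction and protein from the remainder.
5. Map 18S and 28S rRNA against absorbance for each gradient. This is the step your conclusion rests on. You cannot copy fraction numbers from the untreated tube, because subunits dissociated by EDTA sediment more slowly.
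6. Blot all fractions and the input for the enzyme and both markers. Check that the rRNA is intact and the proteins are full length, since breakdown could imitate release.
7. Compare eS10 with 18S and uL10 with 28S. Drop any marker that does not follow its rRNA.

If the enzyme tracks 18S after treatment, that supports association with the small subunit. If it moves to the light fractions, leave the question open, because a genuine ribosomal protein can end up there as well. Even an exact match to eS10 means little until you know where eS10 lies relative to the rRNA.

Label the 40S lanes from the 18S profile, and judge the enzyme against those lanes.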